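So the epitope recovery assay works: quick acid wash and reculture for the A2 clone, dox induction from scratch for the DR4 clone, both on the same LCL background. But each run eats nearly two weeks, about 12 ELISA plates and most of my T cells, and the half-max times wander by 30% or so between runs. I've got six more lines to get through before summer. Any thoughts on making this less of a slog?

I'd try acid stripping for the DR4 arm too. Induction includes the wait for antigen to accumulate, which can add days and isn't comparable with your A2 recovery. Class II resists quick washes, but a longer one can strip both classes from LCLs.

Keep cells on dox so they already present, then give them 20 minutes on ice in 0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1. Neutralise with excess medium, wash and reculture alongside unstripped cells. This may not suit every epitope or line, so check that recognition starts near zero and that cells survive and present added peptide.

Then bank fixed LCLs and read both clones in batches, which should reduce wander from T cell state.

1. Expand each clone once and freeze single-use vials, resting them overnight before use.
2. Stagger the strips so each course ends together. Fix in 1% paraformaldehyde for 10 minutes, quench with glycine and wash well. Check on one line that the signal survives fixation and a few days at 4°C.
3. Cut to six time points in duplicate, with a baseline, a plateau and four around the expected half-max.
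4. Try 5,000 to 10,000 T cells per well and half-area ELISA plates. If you have the reader, 384-well HTRF or AlphaLISA removes the washes.
5. Include a reference line and a short peptide titration in every batch. Convert responses to peptide equivalents, since T cell saturation makes half-max look early, and report times relative to the reference.

Pilot this on your established line, then run two batches of three, repeating each independently. If fixation costs too much signal, use live staggered cells with a four-hour intracellular IFN-gamma stain, adding brefeldin A from the start to limit further presentation.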